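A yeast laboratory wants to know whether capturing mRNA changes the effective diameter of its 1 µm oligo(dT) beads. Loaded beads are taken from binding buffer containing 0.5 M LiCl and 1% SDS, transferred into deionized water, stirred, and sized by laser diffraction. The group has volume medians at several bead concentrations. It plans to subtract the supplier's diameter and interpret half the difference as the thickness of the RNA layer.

The instrument sizes objects that travel as a unit. For n beads of diameter d packed at solid fraction φ, volume balance gives D ≈ d·(n/φ)^(1/3). About fifteen loosely packed beads therefore read as 3 µm, which the subtraction would mistake for a thick coating.

Such objects initially form at a rate proportional to α·N², where N is number concentration and α is sticking probability. Stirring supplies collisions as well as shear, so it cannot guarantee singles.

Screening alone predicts the smallest α in water. Yet loaded beads can reach about 3–6 µm there within minutes, while holding near 1.1 µm in salty SDS buffer. RNA bridging and SDS stabilization are plausible, unconfirmed causes.

The procedure follows from these relations. Reset n to one by probe sonication, using about 50 kW/m³ for one minute in 0.4 L. Keep α low by measuring in binding buffer. Expose any sticking by testing the highest N first, sizing immediately and every five minutes. Confirm singles by microscopy and check that the RNA survived. Only then compare with unloaded beads measured identically, remembering that a thin coating may be unresolvable.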